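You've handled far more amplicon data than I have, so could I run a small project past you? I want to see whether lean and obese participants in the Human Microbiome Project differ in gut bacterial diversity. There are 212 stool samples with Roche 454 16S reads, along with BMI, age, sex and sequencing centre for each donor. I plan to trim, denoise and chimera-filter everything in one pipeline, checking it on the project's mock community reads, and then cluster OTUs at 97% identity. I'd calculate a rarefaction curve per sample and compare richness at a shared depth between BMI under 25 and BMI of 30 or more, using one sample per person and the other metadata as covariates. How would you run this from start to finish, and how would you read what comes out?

Observed richness counts the distinct sequence clusters found in a fixed number of reads. It responds to real taxa, but also to sequencing errors, chimeras and contaminants. Errors in 454 reads can inflate it considerably, yet they would create a BMI difference only if they fell unequally on the groups. Uniform processing, equal depth and adjustment for centre make that unlikely unless BMI is nearly confounded with centre. The mock community shows how much inflation remains, and stool has enough biomass to make reagent contamination minor.

The choice of measure also matters, because rarefied richness reflects both the number of taxa and their evenness. The answer could change if the curves crossed or the groups differed only in very rare organisms. The planned curves will reveal crossing, and Shannon diversity provides a simple secondary check. This limits the claim to richness at the sampled depth without undermining the comparison. If the communities did not differ, the group curves would largely overlap and the adjusted difference would lie near zero, even with inflated counts.

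The plan is sound as it stands. Choose one sample per donor and tabulate BMI group by centre. Trim all reads to the same 16S region, denoise, remove chimeras, check the mock, and cluster everything together at 97%. Pick a depth that retains most donors, probably a few thousand reads, and average richness over repeated subsamples. Regress it on BMI group, age, sex and centre, and report the difference with its confidence interval. Lower richness in obese donors that holds across depths and centres indicates a real association, though not causation. A small or undetectable difference is likelier in this healthy cohort, which has relatively few obese donors, and the interval will show how large an effect can be excluded.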